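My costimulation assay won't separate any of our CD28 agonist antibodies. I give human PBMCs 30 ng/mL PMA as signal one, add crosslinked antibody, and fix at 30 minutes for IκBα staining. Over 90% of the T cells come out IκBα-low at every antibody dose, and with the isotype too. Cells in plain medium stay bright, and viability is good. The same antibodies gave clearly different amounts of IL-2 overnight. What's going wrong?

Your PMA is almost certainly saturating the readout. At 30 ng/mL it activates PKC strongly enough to degrade IκBα by itself, as the isotype shows, leaving CD28 nothing to add. Overnight IL-2 can still separate the antibodies because it integrates several pathways, including mRNA stabilization, over many hours.

Titrate PMA from about 0.03 to 10 ng/mL in threefold steps, each with crosslinked isotype or your best IL-2 inducer. Fix at 10, 20 and 30 minutes, since costimulation may mainly speed up degradation. Choose the condition with the widest gap, probably where PMA plus isotype leaves 20 to 30% of cells IκBα-low, then titrate the antibodies there. The PMA curve is steep and varies between donors, so make fresh dilutions and carry two or three doses for each donor.

Bind the antibodies on ice first, then start the reaction with warm PMA and crosslinker to keep the timing tight. Analyze CD4 cells separately, because CD28-negative CD8 cells will dilute the effect.

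If no PMA dose opens a window, use suboptimal crosslinked anti-CD3 as signal one, starting at around 0.01 to 1 µg/mL. Check that your crosslinker binds all the antibodies comparably if their isotypes differ. Should they still look alike, they may differ mainly in sustained signaling, and I'd rank them by IL-2 dose response instead.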